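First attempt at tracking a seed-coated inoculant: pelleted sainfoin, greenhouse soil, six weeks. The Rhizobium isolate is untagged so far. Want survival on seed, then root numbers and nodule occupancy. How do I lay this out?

I'd mark the strain first, then run a seed survival test and a pot trial from one coated batch. The simplest marker is spontaneous rifampicin resistance, selected by plating a dense culture on 50 to 100 µg/mL. Allow five or six weeks to check that a few mutants are stable and grow and nodulate like the parent. Meanwhile, plate your soil on the same medium to check background, adding streptomycin resistance if it is high. A chromosomal gusA tag is better if you have many nodules to score and approval for modified strains. If you use a plasmid tag instead, first measure its retention without antibiotic in culture and on roots, because some wild isolates lose even par-stabilised vectors such as pJP2 and are then undercounted.

For survival, aim for 100,000 to a million cells per seed. Sample straight after coating, at 4 and 24 hours, and at 3, 7, 14, 28 and 42 days of storage. Shake three lots of ten seeds in 10 mL of buffered saline each until the pellets disperse, then plate dilutions. Always count on sowing day, because drying often causes the biggest loss.

In the greenhouse, compare inoculated pellets, blank pellets and bare seed with liquid inoculant, which shows whether the coating is the limitation. Six randomised blocks with separate pots for harvests at one, three and six weeks makes 54 pots. Thin to three plants each, keep nitrogen low and use individual saucers, since splash spreads rhizobia easily. Use dehulled seed throughout.

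At each harvest, shake off loose soil, vortex the roots in buffer and plate on rifampicin medium with cycloheximide at 100 µg/mL against fungi. Report counts per gram of root, removing nodules first because one burst nodule can swamp the result.

At six weeks, count the nodules, dry and weigh the shoots, and take about 20 nodules at random per pot. Sterilise them briefly in ethanol and then for three minutes in 2% hypochlorite, rinse well, and crush each onto plain and selective agar. Plate the last rinse as a check. Occupancy is the share of rhizobium-yielding nodules that contain your strain, with the pot as the replicate. Confirm a subset against the parent by BOX-PCR.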